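How can a perfectly good reagent do nothing? Consider hepatitis E virus lacking the protein that normally gives it a membrane coat. Some cells release it coated anyway, and antibodies against its inner shell then fail to neutralize it. Take the coat off with detergent, and those antibodies work.

Or consider algal cells briefly given two dyes. Many vesicles take up only one, as though the cell were sorting them. Probably the wall just slows the dyes unequally, since the mismatch largely vanishes when they first soak in on ice. In each case, being in the bath is no guarantee of being at the target.

That brings me to your project.

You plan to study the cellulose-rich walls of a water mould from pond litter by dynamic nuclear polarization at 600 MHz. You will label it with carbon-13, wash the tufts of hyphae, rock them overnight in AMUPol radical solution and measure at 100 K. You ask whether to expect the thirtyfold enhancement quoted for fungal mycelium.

You too are trusting a dissolved agent to cross closely packed material unaided, and where it cannot, the response falls short. Your radical stands where the antibodies and dyes did, while your wall is both obstacle and target. I suspect you will get far less than thirtyfold, and might abandon a workable project.

The algae may tempt you to think that overnight is long enough. But in the one fungus behind that figure, mixing gives no enhancement regardless of time, probably through poor penetration. The gain comes with grinding in the solution.

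Your organism's wall differs, so try both treatments. Alongside your rocked sample, grind 5 mg for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). Compare microwave on/off ratios on the wall's anomeric peaks, around 99–105 ppm, and keep the gentler method only if grinding adds nothing.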